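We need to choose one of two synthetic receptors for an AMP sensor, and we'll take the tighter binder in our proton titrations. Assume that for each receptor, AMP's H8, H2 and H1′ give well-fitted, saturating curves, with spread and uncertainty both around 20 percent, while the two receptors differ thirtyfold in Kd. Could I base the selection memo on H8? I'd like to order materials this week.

Yes, H8 will do. The choice of proton matters when estimates within a molecule differ enough to rival the gap being judged, as can happen with AMP and amino acids. In your case, several well-fitted protons vary by about a fifth, against a thirtyfold separation, so any of them selects the same receptor.

Use your ordinary binding fit, in quadratic form unless Kd is much greater than the AMP concentration. Put both H8 constants and their confidence intervals in the memo, and order materials for the receptor with the lower Kd.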